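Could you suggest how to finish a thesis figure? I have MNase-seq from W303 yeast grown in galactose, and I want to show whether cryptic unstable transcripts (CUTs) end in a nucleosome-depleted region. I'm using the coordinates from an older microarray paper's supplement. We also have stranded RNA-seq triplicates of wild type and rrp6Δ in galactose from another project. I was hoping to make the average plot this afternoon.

A quick average could credit CUTs with a 3′ dip contributed by misclassified stable transcripts. Use your RNA-seq to retest the list first. Normalise per ten million mapped reads, average the triplicates, and confirm entries where (mutant + 1)/(wild type + 1) stays around two or higher along the transcript. Faint entries remain undecided. Then plot the full, confirmed and unconfirmed sets separately in unscaled 500 bp windows around their ends. Write your conclusion from the confirmed set, and do not call a dip a CUT feature if it sits mainly among the rest.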